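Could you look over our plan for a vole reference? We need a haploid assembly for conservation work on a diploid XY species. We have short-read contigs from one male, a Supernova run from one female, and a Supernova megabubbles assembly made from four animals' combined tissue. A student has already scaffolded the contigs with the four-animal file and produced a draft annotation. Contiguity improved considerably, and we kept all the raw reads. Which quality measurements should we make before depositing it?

Plan on rebuilding with a different guide. Megabubbles includes both haplotypes of phased regions, and combining animals probably adds redundancy. Scaffolding can transfer those alleles into clean contigs as separate loci, so expect many or most complete BUSCOs in your draft to be falsely duplicated. That magnitude rests on narrow evidence, so measure it in your voles.

1. Export the female's run in pseudohap2 style and take one pseudo-haplotype. Whether this would rescue the combined library is untested.
2. Examine it for leftover allelic copies, signaled by duplicated BUSCOs, half-depth regions and excess length. If they are present, apply Purge Haplotigs and examine it again.
3. Judge the length of each assembly against a k-mer estimate from one animal, ignoring scaffolds below 250 bp. Mixed reads violate the diploid model, and agreement with flow cytometry is no validation because that includes unassembled repeats.
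4. Run BUSCO on the contigs, old guide and every later stage to locate the source. Duplicates that nearly always come in twos suggest haplotypes.
5. Run it on the annotation as well, with one isoform per locus, because genome mode can understate duplication.
6. Group BUSCOs by whether the draft has them once or more than once. Map raw reads to the checked female assembly and obtain mean depth per gene, both including and excluding alignments of mapping quality zero. Calculate median depth of the duplicated group divided by median depth of the single-copy group. About one means artificial copies, whereas about two supports real duplicates that should be retained. Compare the distributions with a one-sided Kolmogorov-Smirnov test.
7. Validate that test with X-linked genes, which should show half the autosomal depth in your male and full depth in your female.
8. Rescaffold the original contigs with the checked guide, confirm that duplication has not risen, and annotate again before depositing.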